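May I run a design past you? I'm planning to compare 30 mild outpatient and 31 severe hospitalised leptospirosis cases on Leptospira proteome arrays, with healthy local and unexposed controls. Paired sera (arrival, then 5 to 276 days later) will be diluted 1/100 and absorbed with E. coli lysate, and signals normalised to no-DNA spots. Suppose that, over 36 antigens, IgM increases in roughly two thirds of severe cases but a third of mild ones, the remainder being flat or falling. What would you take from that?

The measured IgM begins in the patient, appearing towards the end of the first week of illness, peaking over the following weeks and often persisting for months. A pair can miss the rise if the first sample is near the peak or the second is very late, so unequal timing could imitate a severity effect. To turn two thirds into one third, however, timing would have to conceal about half of the expected rises in mild cases, roughly ten patients. A few very late returns would not suffice. Severe cases also tend to arrive later in illness, with IgM already raised, which works against the observed difference, while an early outpatient baseline leaves a rise visible even after considerable waning. A wholesale difference in follow-up could do it, but the wide range alone does not establish one.

In the diluted serum, E. coli lysate removes antibodies against the expression system, along with some cross-reactive ones, from both members of each pair. On the spot, IgG can compete with IgM, which is then washed away uncounted. This could flatten a few strongly recognised antigens, but at 1/100 it would have to mask much of the panel selectively in mild follow-up sera, which is less likely. Finally, normalisation to no-DNA spots corrects for residual background binding, and pairing removes stable differences between patients.

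The likeliest reading is that severe cases more often mount a rising IgM response to these proteins after presentation, about 21 of 31 against 10 of 30. Days from onset to each bleed should be reported by group, confirming that the contrast holds among comparably timed pairs. Flat or falling IgM may mean an already established response, which comparison with the controls will show. The pattern is compatible with primary infection in severe cases and recall in mild ones, but that needs support from early IgG, and it does not show that IgM causes severity.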